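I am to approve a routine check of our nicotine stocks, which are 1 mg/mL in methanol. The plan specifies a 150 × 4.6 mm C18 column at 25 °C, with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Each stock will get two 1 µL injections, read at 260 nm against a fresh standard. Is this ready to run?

What holds the analyte on this column? With acid alone it would leave almost at the void, so retention rests on a dilute additive, and the sample arrives in a strong solvent containing none of it.

A separation like that can be much less tolerant of the injection than volume rules suggest. Perhaps the plug upsets the local balance of counterions, or perhaps they stabilize different conformations of the analyte. Nobody has settled it.

Here the additive is 5 mM hexafluorophosphate and the plug is methanol. I would normally ignore 1 µL, since it is under 0.1% of the void volume. Yet under these conditions it can distort the nicotine peak, and differently each time. With only duplicates, I could mistake a shoulder for deterioration and discard a good stock.

So the plan needs changing, because a tiny injection is no guarantee at such low salt. I will specify 20 mM ammonium hexafluorophosphate in the aqueous component, which tolerates 1 µL of methanol, and allow for a retention factor near 6. Where possible, we will also prepare solutions in mobile phase. If both 5 mM and methanol have to stay, I will cut the injection to 0.5 µL. Before signing, I want six overlaid injections of the strongest stock, agreeing in width, tailing and outline as well as area.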